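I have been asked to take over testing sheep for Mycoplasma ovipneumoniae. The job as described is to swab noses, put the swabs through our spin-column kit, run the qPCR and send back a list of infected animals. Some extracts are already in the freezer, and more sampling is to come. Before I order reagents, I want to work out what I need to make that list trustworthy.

DNA from a sheep's nose can still inhibit PCR badly after it has been through a column. My instinct is to load it undiluted, but a tenfold dilution costs only about 3.3 cycles, and inhibition can cost the whole signal. I should be ready for dilution to multiply my positives severalfold.

Even then, nasal swabs could miss most carriers, so I will ask for nasopharyngeal swabs from now on. They bring more target, less background DNA and less inhibition. The sampler needs a long swab, directed ventromedially, with the nostril-to-inner-eye distance as the depth guide.

At the bench I will quantify total DNA first. Around 200 ng in a 20 µl reaction would worry me, although that is no validated threshold and the DNA itself may not be the culprit. Regardless, each extract gets two wells, neat and 1:10. I must not skip the ones that look cleanly negative. Either well can make the call, provided the melt peak is right.

Next I subtract neat Cq from diluted Cq. The answer should match my standard curve's slope in magnitude, about 3.3, and anything clearly lower means inhibition. That calculation leaves out samples that failed neat, so I will pick my working dilution by counting dilution-only against neat-only positives. For inhibited samples, load is the diluted estimate times ten, once a further dilution or spike shows that the diluted well is behaving.

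I will send a subset, negatives included, for conventional 16S or nested rpoB PCR and sequencing. A 16S band alone could be a related mycoplasma.

My list will say "detectable shedding" for nasal results, with a warning that negatives may be carriers. The support for all this is narrow, and my kit and master mix may differ. If I see shifts near 3.3 and no rescued samples, I will go back to neat.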